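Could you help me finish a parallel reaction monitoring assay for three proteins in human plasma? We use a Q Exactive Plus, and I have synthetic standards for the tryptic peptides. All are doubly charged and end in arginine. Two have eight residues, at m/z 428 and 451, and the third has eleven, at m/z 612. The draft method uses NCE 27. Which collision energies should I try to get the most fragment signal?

Switch to direct collision energy (CE) and start at 10, the lowest setting your instrument allows. Your two short peptides will probably do best at 10-12, and the longer one near 16.

The usual conversion, CE ≈ NCE × (m/z ÷ 500) × 0.9, puts the short pair at 21-22. That is about twice what they are likely to need, so searching a few units either side would miss their best settings. Such peptides probably cleave so easily that extra energy mostly destroys useful fragments.

1. Inject the standards at CE 10, then add 2 per injection until each peptide's signal clearly falls.
2. Plot the areas of about ten of the strongest fragments, individually and summed. If a curve only declines, report its maximum as lying at the instrument limit.
3. In plasma digest, choose an interference-free quantifier and reselect CE from its own curve, keeping enough qualifier signal for ion ratios.
4. Compare the final settings with NCE 27 in triplicate.

These expectations rest on few peptides and one instrument, so let your curves decide.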